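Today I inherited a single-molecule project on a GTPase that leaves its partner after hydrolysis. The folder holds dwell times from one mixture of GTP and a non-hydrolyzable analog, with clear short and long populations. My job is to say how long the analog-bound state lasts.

What actually ends a long event? The protein might leave still holding analog, or stay until GTP replaces it. In the second case, competing analog prolongs the wait, and my number would partly describe the buffer. EF-G kinetics point that way, though I can't assume this enzyme follows.

I need three well-spaced analog:GTP ratios with the total unchanged, and an analog-free control. I'll fit the long population's share and lifetime afresh for each, accounting for bleaching. If stalls merely become commoner, an intrinsic lifetime fits. If they also lengthen, I'll infer exchange and label every value with its ratio.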